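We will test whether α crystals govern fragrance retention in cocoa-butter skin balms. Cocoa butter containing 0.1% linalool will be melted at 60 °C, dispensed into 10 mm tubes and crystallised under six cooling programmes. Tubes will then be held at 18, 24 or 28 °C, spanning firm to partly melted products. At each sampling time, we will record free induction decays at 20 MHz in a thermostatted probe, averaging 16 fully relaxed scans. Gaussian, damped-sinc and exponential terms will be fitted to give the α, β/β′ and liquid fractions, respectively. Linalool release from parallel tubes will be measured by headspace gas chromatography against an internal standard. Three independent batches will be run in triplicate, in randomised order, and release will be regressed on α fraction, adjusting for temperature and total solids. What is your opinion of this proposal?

The proposal requires α crystals to survive for as long as fragrance release is being measured. Rapid cooling can certainly create them in cocoa butter, but they are short-lived. They melt at roughly 21 to 24 °C and reorganise into β′ below that range, typically over minutes to hours. In a tube moved to 28 °C they should disappear as it warms, at 24 °C they should melt or convert quickly, and even at 18 °C they may be largely gone before appreciable linalool has diffused out.

Other concerns carry less weight. Linalool at 0.1% should contribute little proton signal or melting-point depression. Heating to 60 °C erases crystal memory, the thermostatted probe limits changes during acquisition, and fully relaxed scans avoid saturation bias. Matched tubes and an internal standard are reasonable for comparing release.

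The difficulty is that the fit can return an α fraction even when no α remains. Gaussian and damped-sinc terms describe proton mobility and dipolar coupling, and are not unique signatures of crystal packing. They can distinguish polymorphs in suitable samples, but here the Gaussian could absorb signal from disordered β′, crystal surfaces or imperfections in the fitted shape. Those features vary with cooling history, as do the crystal size and porosity that influence release. A reproducible association could therefore be credited to an absent phase, and adjusting for temperature and total solids would not correct it.

I am fairly confident that the design risks testing samples with little or no α, although its lifetime at 18 °C is uncertain. Before the full study, make one addition: follow identically treated samples by temperature-controlled X-ray diffraction alongside NMR, from cooling through the intended sampling times. Restrict the α regression to conditions where diffraction confirms that the phase persists and tracks the Gaussian term. If none qualify, α is unlikely to govern retention directly at these temperatures, and differences should be attributed to crystallisation history.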